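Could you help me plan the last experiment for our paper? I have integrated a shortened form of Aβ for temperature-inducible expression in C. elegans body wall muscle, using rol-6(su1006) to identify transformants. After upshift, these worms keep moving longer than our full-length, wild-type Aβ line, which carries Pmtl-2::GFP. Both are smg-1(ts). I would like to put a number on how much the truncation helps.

Paralysis times in these lines arise from the whole transgene, including its marker. Rollers paralyze later than intestinal GFP strains with the same Aβ construct, despite their odd gait, so your truncation could appear helpful while doing nothing.

First obtain a full-length, wild-type Aβ reference carrying rol-6(su1006) in the same smg-1 background. Run it beside your line at least three times. Within each run, subtract its time to 50% paralysis from your line's, and report that difference. Do not simply adjust your existing curves, because the Roller delay has no established general size.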